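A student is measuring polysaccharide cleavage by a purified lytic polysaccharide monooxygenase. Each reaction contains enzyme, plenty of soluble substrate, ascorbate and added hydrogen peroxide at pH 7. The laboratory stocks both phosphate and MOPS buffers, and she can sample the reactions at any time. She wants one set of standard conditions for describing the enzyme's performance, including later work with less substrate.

Most people would first compare initial rates and, if they match, use either buffer.

1. Why is that insufficient? Phosphate slows copper reduction about tenfold in some of these enzymes and hastens inactivation, yet can spare initial rates.

2. When does slower reduction cost product? It does so only when re-reduction becomes limiting, because each reduction supports many cleavages. Expect this with scarce reductant or substrate.

3. What should she compare between buffers? She should measure reduction by anaerobic stopped-flow fluorescence or probe it by lowering ascorbate, take initial rates from full progress curves, and test early plateaus for inactivation by adding fresh enzyme.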